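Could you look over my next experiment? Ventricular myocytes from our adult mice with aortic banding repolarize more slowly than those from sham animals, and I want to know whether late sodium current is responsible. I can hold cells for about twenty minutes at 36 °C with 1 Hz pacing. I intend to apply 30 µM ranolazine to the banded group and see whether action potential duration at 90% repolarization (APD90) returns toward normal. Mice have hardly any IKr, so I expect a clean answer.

The most important change is to make 10 µM eleclazine your test drug. Under your conditions, expect ranolazine to prolong APD90 even as it inhibits late current. Having little IKr does not protect you from its other actions. Block of other potassium currents is plausible, though unproven. Your original design could lead you to discard a correct hypothesis.

1. Treat both sham and banded cells with eleclazine. It is more selective and shortens APD90 in healthy myocytes too, so a response in banded cells would not by itself explain their abnormality.

2. Begin with a pilot. The evidence comes from small samples of young adult males at one concentration per drug, so let your own effect sizes determine animal numbers.

3. Verify block at the concentration you will use for action potentials. In voltage clamp, step from −120 to −20 mV for one second every ten seconds. Subtract the current left after replacing external sodium with N-methyl-D-glucamine, integrate over 350–800 ms, and divide by capacitance. This also shows whether banding increases late current.

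4. Record a steady action potential baseline, then apply the drug. For every cell, calculate 100 × (drug APD90 − baseline APD90)/baseline APD90.

5. Measure triangulation as APD90 − APD25, where APD25 is the duration at 25% repolarization. The effect may be confined to the late phase.

6. Interleave vehicle recordings of equal length, since twenty minutes allows appreciable drift.

7. If you keep ranolazine, give it to separate cells and analyze it separately. Should both drugs reduce late current while only ranolazine lengthens APD90, suspect its additional targets.

Shortening with eleclazine beyond vehicle, together with confirmed block, would support a role for late current in repolarization. The percentage change can be similar in both groups even when one has more late current, so read it alongside the voltage clamp data. Limit your conclusion to isolated mouse cells at this pacing rate.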